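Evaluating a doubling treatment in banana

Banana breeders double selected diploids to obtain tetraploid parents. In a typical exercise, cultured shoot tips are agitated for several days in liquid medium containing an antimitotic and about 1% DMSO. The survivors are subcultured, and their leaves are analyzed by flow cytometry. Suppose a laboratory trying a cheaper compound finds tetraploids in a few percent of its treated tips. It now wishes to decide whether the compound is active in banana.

The tips experienced days of agitation in solvent-containing medium as well as the compound. That handling alone can yield tetraploids and mixoploids in some plant material. Evidence on its frequency is sparse, so no fixed correction exists, but it could explain a yield this small.

The essential step is to measure ploidy in drug-free tips. For each genotype, run an equally large concurrent control with identical solvent, agitation, duration and subculturing, and check the stock for existing mixoploidy. Allow for about 60 survivors or more, because finding no polyploids among n shoots excludes only rates above roughly 3/n.

Screen one shoot per survivor in all groups, keeping tetraploids, mixoploids and octoploids separate. Then calculate:

Drug effect = (treated tetraploids / treated tips) − (control tetraploids / control tips)

Attach a confidence interval and use Fisher's exact test. Repeat the comparison per survivor and for mortality, and test several concentrations to see whether yield rises. Without the control, a low yield establishes neither activity nor inactivity.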